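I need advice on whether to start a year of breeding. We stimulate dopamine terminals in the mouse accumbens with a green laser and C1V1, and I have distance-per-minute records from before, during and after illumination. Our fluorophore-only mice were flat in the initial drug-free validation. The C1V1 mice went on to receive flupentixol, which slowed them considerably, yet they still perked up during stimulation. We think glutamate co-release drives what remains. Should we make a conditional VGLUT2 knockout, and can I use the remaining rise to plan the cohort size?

Hold the breeding until you know that there is an opsin-driven remainder to explain. Your fluorophore mice never received flupentixol, and a drug that slows animals can also change their reaction to visible light. If that accounts for the rise, you would spend a year pursuing movement that needs no opsin. Evidence for this artefact is limited and may not extend to your drug or rig, so check it directly.

1. Test C1V1 and fluorophore mice under both flupentixol and vehicle. The drugged fluorophore condition is the one your decision hangs on. Counterbalance the injections, allow a washout, and equalise laser power, off, on, off timing and previous exposure. Your existing groups now have different histories, so you may need fresh animals.

2. Reduce every session to Δ, the light-on distance per minute minus its baseline. Avoid percentage changes, which swell as the baseline falls.

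3. Compare the fluorophore mice's Δ between treatments before anything else. A light effect averaged over both treatments can conceal one confined to the drug.

4. Estimate S = mean Δ(C1V1) − mean Δ(fluorophore) separately for drug and vehicle, with confidence intervals. S(drug) − S(vehicle), the group × drug × phase interaction, tests whether blockade weakens the effect. Size this experiment for that contrast, using your records and a pilot with drugged controls to estimate variability.

5. Decide from S(drug). If it is reliably positive, there is a remainder, and glutamate is one candidate. Plan the knockout cohort around a cautious estimate of S(drug), since the raw rise could overstate what a knockout can remove and leave you with too few mice. If the interval sits tightly around zero, these data give you no reason to breed. If both groups rise and the interval is wide, improve the precision before committing.

While you are at it, cover the fibre junctions and consider laser-off sessions under flupentixol to detect drift. Neither replaces the drugged controls. Any interim report should describe a rise in locomotion for which a nonspecific light response remains possible.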